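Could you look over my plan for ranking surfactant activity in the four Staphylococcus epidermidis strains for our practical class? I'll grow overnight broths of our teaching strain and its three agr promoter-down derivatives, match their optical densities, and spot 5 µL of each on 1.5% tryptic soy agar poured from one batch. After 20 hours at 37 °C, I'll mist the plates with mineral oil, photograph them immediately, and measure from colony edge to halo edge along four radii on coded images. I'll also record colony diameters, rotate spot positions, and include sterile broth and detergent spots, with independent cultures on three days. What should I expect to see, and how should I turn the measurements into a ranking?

You should probably see a ring of altered oil droplets around the teaching strain, with narrower rings or none around the derivatives. The main surfactants of S. epidermidis are phenol-soluble modulins, whose production depends strongly on agr. I am fairly confident of that direction, but less so of the order among the derivatives, because agr's positive feedback can turn different promoter defects into similarly low output.

For a halo to appear, the parent must activate agr, release the peptides and get them beyond the colony edge in amounts that change how oil sits on the surface. A dense spot grown for 20 hours should be well past quorum, and these small peptides can move out over ordinary agar. Firm agar restricts colony spreading, but your assay does not need the cells to move, so it mainly gives you a cleaner edge. The least certain step is whether your teaching strain is a good producer, and your first day already tests that. A detergent halo with none around the parent would mean production is below detection and the strains cannot be ranked this way.

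Broth components could mimic a halo, but the sterile spots cover that. One agar batch and rotated positions limit surface differences, immediate photography limits droplet changes, and colony diameters will flag a large growth defect.

Go ahead as planned. Average the four edge-to-edge distances for each colony, then average any replicate colonies to give one value per strain per day. Rank by the mean of the three days, showing each day's value with colony diameter alongside. Record absent halos as zero, meaning undetected, and treat strains as tied when their order changes between days or neither gives a halo. A clear parent above three tied derivatives would still make a good class result.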